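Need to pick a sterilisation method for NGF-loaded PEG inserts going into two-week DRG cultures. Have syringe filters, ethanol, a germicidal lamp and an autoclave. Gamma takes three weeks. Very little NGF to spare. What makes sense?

If your inserts are photocured, make sterile blanks and load the NGF afterwards, because curing radicals can damage or tether nearly all of a dilute protein.

Pass the PEG and initiator or crosslinker solutions through a 0.22 µm low-binding PES or PVDF filter. Autoclave the moulds and tools at 121 °C for 20 minutes, and cast and cure in the hood. Use NGF from sterile stock, so none is lost in the filter. Reconstitute it with sterile 0.1% BSA in low-binding tubes.

Wash the blanks in sterile PBS for five days, then soak for 24 hours at 37 °C in five gel volumes of NGF, starting near 2 µg/mL. Plain PEG releases mostly within days, so for PEG diacrylate, try 5% 3-sulfopropyl acrylate potassium salt in the precursor. It should hold positively charged NGF longer, but check release from a couple of inserts first.

If the components gel on mixing without radicals, filter them separately and add NGF before casting.

If the precursor is too viscous to filter, soak blanks in 70% ethanol for 30 to 60 minutes before washing, and change the PBS several times. This only disinfects, but is usually adequate for culture.

Keep loaded inserts away from the autoclave, ethanol and germicidal lamp, which can all damage or extract NGF. Gamma can damage it too, so isn't worth the wait.

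Rehearse with blanks, making extra precursor to cover filter hold-up, and incubate a few in antibiotic-free medium, ideally for the full two weeks, though most contamination shows within days. In the first DRG run, include a well with 50 ng/mL soluble NGF, so you can tell poor release from a poor preparation.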